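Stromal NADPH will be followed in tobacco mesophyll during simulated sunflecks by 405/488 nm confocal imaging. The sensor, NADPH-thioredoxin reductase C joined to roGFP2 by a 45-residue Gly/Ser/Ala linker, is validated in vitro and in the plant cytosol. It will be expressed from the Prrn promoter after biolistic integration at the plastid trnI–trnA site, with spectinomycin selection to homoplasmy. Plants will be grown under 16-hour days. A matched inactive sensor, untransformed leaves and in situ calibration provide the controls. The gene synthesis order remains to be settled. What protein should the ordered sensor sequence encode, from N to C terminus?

A gene integrated at trnI–trnA is translated by plastid ribosomes, so its product is made directly in the stroma. Native NTRC is nuclear encoded and carries a transit peptide of several dozen residues for import. That peptide has no job here, and retaining it would risk incomplete processing or poor stability. The relevant starting point is the mature enzyme, with its reductase and thioredoxin domains intact and an initiator methionine supplied.

The linker could matter because plastids recombine repeated DNA efficiently. However, 45 residues occupy only 135 base pairs, and glycine, serine and alanine offer fourteen codons between them, so ordinary codon design can remove long repeats without altering the protein. Shortening it would change the reach between the thioredoxin domain and roGFP2 and forfeit the existing validation. Stromal alkalinisation in the light, from about pH 7 to 8, is also no reason to change fluorophore, since the roGFP2 excitation ratio is largely insensitive over that range, although the redox equilibrium still needs interpreting at the appropriate pH.

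Abundance is the more substantial issue. If Prrn drives accumulation to 1% of soluble protein, a stroma containing about 300 mg/ml would hold roughly 35 µM of this 85 kDa fusion. Against an NADP pool of several hundred micromolar that turns over within about a second in the light, direct buffering should be slight. Catalysis is different, because this amount probably exceeds native NTRC many times over, and the enzyme reduces peroxiredoxins and influences photosynthetic regulation during light transitions. That is a real risk to the physiology, but removing the responsible activity would also disable the sensor, so it cannot be solved in this order.

The sequence should encode methionine, mature NTRC without its transit peptide, the unchanged 45-residue linker and roGFP2, followed by a stop, with no targeting sequence anywhere. Confidence in that design is high. As a single precaution, chlorophyll fluorescence during sunflecks should be compared between sensor plants and the untransformed leaves already planned.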